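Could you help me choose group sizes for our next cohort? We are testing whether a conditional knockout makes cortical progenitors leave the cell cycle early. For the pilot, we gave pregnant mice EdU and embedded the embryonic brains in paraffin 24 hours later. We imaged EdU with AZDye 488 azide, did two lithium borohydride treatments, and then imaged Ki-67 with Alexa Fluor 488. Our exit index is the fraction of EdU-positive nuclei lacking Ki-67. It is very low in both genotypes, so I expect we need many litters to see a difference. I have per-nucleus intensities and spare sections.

Please remeasure the exit index before basing any group sizes on it. Your Ki-67 image was taken in the channel that already held EdU. Unlike Alexa Fluor 488 on antibodies, clicked AZDye 488 stays bright after two borohydride treatments. Cells that stopped cycling would still look Ki-67-positive, pushing the index toward zero in both genotypes. More litters cannot fix that.

1. Set the pilot values aside, because they demonstrate neither cycling nor exit. Ki-67 signal in EdU-negative nuclei shows only that the antibody works.
2. Stain adjacent sections with Ki-67 in a well-separated channel, such as far red. This is the essential repair. If Ki-67 must be green, image it first, bleach with 1 mg/mL lithium borohydride for 15 minutes, see that it has vanished, and only then click. The bleach will not noticeably harm EdU detection.
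3. Run the click in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid for 30 minutes. Put nothing else in green afterward, and align rounds on a lasting DNA stain such as DyeCycle Violet.
4. Take one spare section through your original protocol without the Ki-67 antibody. The share of EdU-positive nuclei exceeding your old Ki-67 threshold estimates the pilot's false-positive rate.
5. Image that section before and after bleaching, both times at your Ki-67 settings, and compute (after − background) / (before − background). The evidence for persistence is only qualitative, so this tells you how much survives in your tissue.
6. From the new stains, recalculate each embryo's index as EdU-positive, Ki-67-negative nuclei divided by all EdU-positive nuclei.
7. Use the corrected standard deviation between embryos, s, and the smallest difference worth detecting, d. For 80% power at a two-sided 5% level, start from about 16 × s² / d² embryos per genotype, then account for litter effects in the design.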